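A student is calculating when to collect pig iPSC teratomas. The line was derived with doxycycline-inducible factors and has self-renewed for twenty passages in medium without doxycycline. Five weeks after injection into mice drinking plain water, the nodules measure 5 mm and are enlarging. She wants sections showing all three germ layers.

A hasty schedule adding doxycycline and a brief withdrawal would reactivate factors these cells do not need. Graft size reflects cell production minus loss. When production depends on induced transgenes, withdrawal can reverse growth, which justifies growing to about 10 mm on doxycycline and collecting within a week of stopping. This line has self-renewed for twenty passages without the drug, so there is no such support to lose. Continue the ordinary assay on plain water, collect at the approved endpoint, and confirm three germ layers in pig-derived tissue.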